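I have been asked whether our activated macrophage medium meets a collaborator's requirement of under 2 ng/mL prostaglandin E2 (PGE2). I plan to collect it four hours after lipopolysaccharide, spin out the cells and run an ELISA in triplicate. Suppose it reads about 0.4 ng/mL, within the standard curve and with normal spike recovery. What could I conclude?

I would be naming one compound from a signal that its relatives might share, and extra contributors make such estimates too large. In macrophage supernatants, PGE2 ELISAs can indeed read high, probably by picking up other cyclooxygenase products. Laboratories report differing results, so anyone needing the exact concentration should check by isotope-dilution mass spectrometry.

That could well happen in my medium. But it can only mislead me here if it changes which side of the limit I am on. Removing any contribution from other lipids would take 0.4 ng/mL lower still, and the requirement is only a ceiling.

The ELISA is therefore enough. I would report about 0.4 ng/mL of immunoreactive prostaglandins, state that PGE2 is below the 2 ng/mL limit, and send the medium.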